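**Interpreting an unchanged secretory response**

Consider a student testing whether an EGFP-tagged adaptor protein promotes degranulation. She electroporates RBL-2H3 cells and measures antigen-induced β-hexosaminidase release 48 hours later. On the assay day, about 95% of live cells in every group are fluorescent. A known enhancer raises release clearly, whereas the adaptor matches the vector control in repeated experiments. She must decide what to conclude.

Bulk secretion understates a construct's effect when many cells in the well lack it. With half the cells expressing, about half the effect disappears, and G418 treatment during the second day is worthwhile if the plasmid confers resistance. Here, nearly every cell is fluorescent. Removing the remainder would enlarge an effect by only 1/0.95, or about 5%. The student should therefore analyze her existing data, dividing released activity by released plus cell-associated activity. She can conclude that overexpressing the tagged adaptor has no detectable effect under these conditions.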